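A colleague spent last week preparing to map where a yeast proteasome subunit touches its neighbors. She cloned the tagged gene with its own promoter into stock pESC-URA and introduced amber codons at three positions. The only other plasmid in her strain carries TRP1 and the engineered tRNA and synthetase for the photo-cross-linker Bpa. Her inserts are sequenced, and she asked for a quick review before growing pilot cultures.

The marker on her vector is URA3, and that settles the backbone question. Trouble arises with pESC-LEU, whose marker fragment includes a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon. That gene is reported to greatly reduce Bpa incorporation, so users of that vector should first delete its HpaI–SfoI segment. Neither of her plasmids carries the LEU2 region, which leaves nothing to remove. She should grow the pilot cultures as planned and make the usual comparison of full-length protein with and without Bpa.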